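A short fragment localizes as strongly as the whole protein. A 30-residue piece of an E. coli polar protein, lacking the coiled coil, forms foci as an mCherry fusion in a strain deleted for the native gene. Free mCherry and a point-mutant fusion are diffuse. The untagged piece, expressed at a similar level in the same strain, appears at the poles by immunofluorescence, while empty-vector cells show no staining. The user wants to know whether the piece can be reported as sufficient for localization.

Yes, it can. A fragment that has lost its coiled coil deserves extra scrutiny when all the evidence comes from an mCherry fusion. There is limited evidence that mCherry self-associates in bacteria and can supply the lost pairing, which tag-only and mutant controls would miss. That situation calls for comparing monomeric and dimerizing versions of one fluorescent protein.

Here, however, the untagged piece reaches the poles too. Those cells contain no fluorescent protein to help it, and the blank empty-vector cells support the specificity of the stain. There is no reason to build more tag variants. Finish the analysis in the ordinary way.

1. Check on a blot that the fusion and its point mutant are intact and similarly abundant. This ensures that the mutant's diffuse signal does not simply reflect cleavage or poor expression.
2. Image the fragment, mutant, free tag and full-length protein under the same growth conditions and microscope settings.
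3. Set a single criterion for a polar focus. Score about 100 cells from each of three cultures, and divide the number with foci by the number that fluoresce. Show the value for each culture.
4. Present the immunofluorescence and its empty-vector control beside the live images, so that readers can see that targeting persists without the tag.
5. State that the 30 residues are sufficient for polar localization at the expression level tested, and that the mutation disrupts targeting of the fusion.

Keep the claim to localization. The piece may still associate with itself, and these images say nothing about the oligomeric state of the whole protein. Calling it the smallest possible fragment would require further trimming. If you also want to say that it does the protein's job, run a functional assay, because a correctly placed fragment may have only partial activity.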